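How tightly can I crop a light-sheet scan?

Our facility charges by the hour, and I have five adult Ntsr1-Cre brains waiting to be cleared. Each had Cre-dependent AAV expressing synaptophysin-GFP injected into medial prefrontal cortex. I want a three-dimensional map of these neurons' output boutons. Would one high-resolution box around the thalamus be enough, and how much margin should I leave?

Don't crop yet, because the brightest terminals could be in the nucleus accumbens. Ntsr1-Cre earned its layer 6 reputation in primary cortex, and prefrontal experience varies by lab. With GN220, expression can be restricted to a fairly small set of layer 5a cells that project densely to accumbens. With a line listed as GN209, it can sit mainly in layer 6 corticothalamic cells, with stray layer 5 cells. Find out which you own, but treat that as a clue, since the founder explanation hasn't been tested.

Hold back a brain or two for ordinary sections. Amplify GFP with an antibody and counterstain for calbindin, Ctip2 and FoxP2. Look for cell bodies in the gap between calbindin and Ctip2 (5a) or within the FoxP2 band (6). If your synaptic reporter shows somata poorly, inject littermates with a cell-filling one.

Immunolabel the remaining brains, take whole-brain overviews, and scan both accumbens and thalamus at high resolution. Get a cell count as well, because a sparsely labeled brain may show nothing in thalamus.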